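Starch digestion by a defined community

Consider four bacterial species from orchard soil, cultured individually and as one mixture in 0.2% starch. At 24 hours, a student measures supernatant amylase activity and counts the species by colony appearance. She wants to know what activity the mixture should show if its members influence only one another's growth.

The answer depends on how activity varies with final density, n. Accumulated enzyme may saturate, following V(n) = un/(K + n), where u is the maximum and K is the half-saturation density. Multiplying monoculture activity per cell by the mixture count then gives (K + n in mixture)/(K + n alone) times the correct contribution. A species falling from 19K to 4K is thus underestimated fourfold, creating an apparent interaction.

The student should express activities as rates and verify that they add in blended supernatants. Next, she should grow every species alone to densities encompassing both of its counts, keeping starch and harvest time unchanged. Saturation is not established for all systems, so she should compare saturating and proportional fits.

The expected activity, P, is the sum of the four curves at the mixture counts. Their sum at monoculture counts, S, should match the summed monoculture measurements. That plain total is a useful benchmark and suffices if all four remain saturated.

Given observed activity O, she reports P − S for population change and O − P for apparent secretion change, each with propagated uncertainty.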